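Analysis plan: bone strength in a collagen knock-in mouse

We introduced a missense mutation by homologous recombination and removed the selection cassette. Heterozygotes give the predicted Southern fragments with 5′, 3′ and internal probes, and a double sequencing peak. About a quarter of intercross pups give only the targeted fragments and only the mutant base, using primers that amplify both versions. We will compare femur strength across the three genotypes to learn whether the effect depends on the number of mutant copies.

Genotypes will be assigned from the existing assays as zero, one or two mutant copies.

That assignment would be premature if we had examined only heterozygotes. Targeting can create a tandem duplication that reaches beyond the diagnostic restriction sites and keeps a normal copy beside the mutant one. The untargeted chromosome supplies the same normal band and base, so the extra copy goes unnoticed, and dosage measurement or further breeding is needed to reveal it.

Our intercross has already answered this question. A normal copy on the targeted chromosome would appear in every pup, including homozygotes. Instead, the expected quarter lack both the normal fragments and the normal base. A retained normal copy is therefore excluded, and no additional copy number assay is planned.

We will test femurs from littermates of the same age, with the operator blind to genotype. Breaking load will be modelled with genotype and sex as fixed effects and litter as a random effect. We will report each mutant group's difference from wild type with a 95% confidence interval.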